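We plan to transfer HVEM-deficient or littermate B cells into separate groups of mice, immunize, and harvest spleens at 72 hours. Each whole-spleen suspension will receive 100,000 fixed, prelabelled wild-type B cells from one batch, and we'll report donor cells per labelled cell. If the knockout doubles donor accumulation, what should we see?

Expect the ratio to double, give or take variation between mice.

You are measuring one population against another, so I first asked whether the second could respond to the first. A standard that shrinks makes whatever is divided by it look larger. When knockout and wild-type B cells share a host, the stronger competitor can curb its neighbours' division, and their loss gets credited to the knockout.

That requires the reference cells to be alive and in the animal during the response. Yours are fixed, and meet the donors only in the tube, in a number that you choose. They serve as counting beads would. Go ahead, calculate the ratio for each mouse, and compare the knockout group with the littermate group.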